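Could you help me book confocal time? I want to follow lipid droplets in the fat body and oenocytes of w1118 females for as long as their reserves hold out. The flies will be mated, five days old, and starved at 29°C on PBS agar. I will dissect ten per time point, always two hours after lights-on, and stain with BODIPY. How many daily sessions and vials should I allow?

Daily metabolic rhythms would be most people's worry, but dissecting at a fixed hour deals with them. The harder issue is that your series ends when the animals die, under a treatment that takes away more than the thing you are studying. Such a treatment can end observation while the process is still under way, and the truncated record can look complete.

PBS agar lacks trace metals as well as food, and flies can die on it before their reserves dictate. A booking fitted to their survival would cover roughly three days of fat body lipid falling and oenocyte lipid rising. You would miss the reversal, in which oenocyte droplets decline and small droplets appear in the neighbouring fat body after about day five.

So settle the medium before the calendar. Pour 2% agar with the holidic diet's salts, trace metals and acetate-phosphate buffer, and none of its other nutrients. Nobody knows which difference from PBS matters, but it lets experiments run for up to about ten days at 29°C. Don't expect the typical fly to last that long.

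Get a pilot survival curve with 15 females per vial at 65% humidity, transferring every second day and counting deaths twice daily. Then book at least eight sessions, for days zero to seven, with provisional slots to day ten. For each day, divide your ten flies by the fraction surviving. If that fraction were a third, you would need two vials, plus a spare.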